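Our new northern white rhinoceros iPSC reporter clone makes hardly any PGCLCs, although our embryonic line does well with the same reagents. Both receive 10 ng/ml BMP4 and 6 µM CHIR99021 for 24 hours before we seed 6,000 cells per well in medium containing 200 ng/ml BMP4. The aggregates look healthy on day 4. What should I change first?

First try withholding BMP4 from the aggregates. Specification needs BMP, but your initial 24 hours with BMP4 and CHIR99021 may provide enough, and a second exposure can inhibit certain lines.

Split one preinduced batch among 0, 5, 25, 100 and 200 ng/ml. Replicate zero as a possible production condition. Never gate against it, or you could discard your best population. Use reporter-free and undifferentiated cells for that. Pick the dose by positive fraction and yield per aggregate, and verify germ cell markers. Support for this is limited, so confirm with another batch.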